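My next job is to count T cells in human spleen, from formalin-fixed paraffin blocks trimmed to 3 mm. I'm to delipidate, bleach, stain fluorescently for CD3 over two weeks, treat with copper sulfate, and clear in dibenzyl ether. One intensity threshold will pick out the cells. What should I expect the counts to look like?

Depth is the obvious worry, but 3 mm is well within what this workflow can clear.

I'm less comfortable about removing glare after the marker is attached. A remedy for stray fluorescence can't be trusted to recognize which fluorescence is mine. Copper should darken the blood, but in a cleared block it can darken the CD3 stain too, probably through the dye itself. Weak cells would slip under my threshold, so I'd expect an undercount of unknown size that could pass for depletion.

Labs' experiences conflict, so I'll check while changing the order. Copper goes in after bleaching and washing, before any antibody: 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness. PBS follows, twice for an hour and once overnight. The blood will stay subdued through staining and clearing. Against an untreated neighboring piece, with no-primary controls and unchanged settings, I should see less background and equally strong cells from surface to center.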